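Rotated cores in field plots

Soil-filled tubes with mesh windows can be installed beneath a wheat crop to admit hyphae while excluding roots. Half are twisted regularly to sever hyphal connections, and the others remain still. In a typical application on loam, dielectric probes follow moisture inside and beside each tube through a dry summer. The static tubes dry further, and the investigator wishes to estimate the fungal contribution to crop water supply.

The difference between static and rotated tubes includes any effect of the windows. Mesh in drying loam can behave as a partial air gap, which intact hyphae may span. Neither treatment directly represents undivided ground.

Obtain that reference from replicate fungus-free columns, 5 cm tall, packed to field density. Fit half with window mesh at mid-height. Saturate, install tensiometers 1.25 cm above and below that level, and weigh twice daily as the surface evaporates. At matched flux, a steeper potential gradient across mesh demonstrates added resistance.

Next, convert moisture beside each tube to potential through the retention curve. Enter this as the upper reading, and convert the associated lower readings to predicted tube moistures with and without mesh. Summer soil may exceed the tensiometers' range, so label extrapolations.

Rotated tubes should agree with the mesh prediction. If they are wetter, twisting may have broken contact further. Static tubes that agree with the no-mesh prediction require no explanation beyond bridging. Only drier values suggest added uptake, once replication, distance and drying rate are considered.

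Few soils have been characterized in this way. Without local calibration, report the treatment difference as specific to the tubes.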